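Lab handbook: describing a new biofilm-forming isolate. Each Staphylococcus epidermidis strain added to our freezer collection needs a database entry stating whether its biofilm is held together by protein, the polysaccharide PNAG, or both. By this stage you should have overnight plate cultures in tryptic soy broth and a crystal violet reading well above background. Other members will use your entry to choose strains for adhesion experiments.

The customary comparison of periodate with proteinase K can mislabel a mixed matrix as protein-only. PNAG-dependent biofilms sometimes survive periodate, however well it removes your reference strain.

1. Wash replicate wells, including known PNAG-dependent and independent strains, so you can recognize real detachment.
2. Give one set 20 µg/ml dispersin B for 30 minutes at 30°C. This is the deciding step, because the enzyme cuts PNAG itself.
3. Give another 100 µg/ml proteinase K for two hours at 37°C. This tests protein dependence only.
4. Stain, subtract blanks and compute 100 × (1 − treated/control). Use matched buffer controls, since handling also removes cells.
5. Run an anti-PNAG dot blot, because production and structural need are separate questions.
6. Enter "mixed" if both enzymes work, "PNAG-dependent" if only dispersin B does, and "unresolved" if neither does. For protease alone, enter "protein-dependent", adding "PNAG-independent" only with a negative blot.
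7. Include periodate wells (10 mM, pH 4.5, two hours, 37°C) and look for blot-positive survivors that dispersin B removes. Some labs never see resistance, so check it under our conditions.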